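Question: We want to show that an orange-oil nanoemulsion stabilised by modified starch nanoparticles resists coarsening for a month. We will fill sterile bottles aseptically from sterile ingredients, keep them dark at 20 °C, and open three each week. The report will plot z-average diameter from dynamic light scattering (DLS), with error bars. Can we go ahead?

Best answer: Microbial growth is most people's first thought with starch, but your sterile preparation covers it. I would look instead at proving "no change" with a lone average from a mixture of sizes. Populations can become much more varied while their average stays similar, and error bars on that average describe its repeatability, not the range of sizes.

Orange oil has enough water solubility to move between droplets, so your plot could look reassuring while a coarse fraction builds up. Z-averages can miss such ageing in dodecane nanoemulsions stabilised by copolymer particles. As the reason is still open, it is only a possibility for starch, but your plan could not exclude it.

An unchanged z-average will not support your claim by itself, so add a measurement that resolves droplets by separating them. Run analytical centrifugation on the fresh emulsion and on each week's bottles, starting at about 1% v/v droplets. Superimpose the volume-weighted distributions, and report the mean, any extra population and above all the standard deviation, comparing changes with bottle-to-bottle variation. If you have only DLS, compare first and last polydispersities and report a clear rise as broadening. With nothing but flat z-averages, state that the extent of coarsening remains undetermined.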